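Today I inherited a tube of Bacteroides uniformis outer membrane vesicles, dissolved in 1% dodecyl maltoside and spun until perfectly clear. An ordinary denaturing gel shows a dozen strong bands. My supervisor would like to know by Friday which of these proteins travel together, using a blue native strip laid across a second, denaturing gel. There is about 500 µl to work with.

Clear liquid can still carry dissolved lipid, which may streak these proteins so badly that I miss their vertical alignment. Spinning harder is unlikely to help. I'll add 1.8 ml of chilled native buffer with 0.5% dodecyl maltoside to 200 µl, then take it back down to 200 µl in a 100 kDa concentrator, since smaller pores would trap detergent micelles. Only then will I reassay, add Coomassie and load. The lipid explanation is unconfirmed, so a matched load of unwashed extract will show me whether this helped.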